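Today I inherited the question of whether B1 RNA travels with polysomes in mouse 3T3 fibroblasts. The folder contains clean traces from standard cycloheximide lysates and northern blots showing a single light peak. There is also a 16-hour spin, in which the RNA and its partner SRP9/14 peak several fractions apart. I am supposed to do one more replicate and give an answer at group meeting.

That separation bothers me. If the complex disintegrates during handling, another native replicate will just repeat the loss, and gentle cross-linking may too.

I'll fix cells for 10 minutes at room temperature with 0, 0.5, 1, 2 and 3% formaldehyde, quench with glycine, then sonicate, since fixed polysomes tolerate it. My readout is B1 signal from 40S through the polysomes divided by total B1. I'll go up until that levels off or lysis becomes inefficient, keeping the last workable dose despite wider peaks. I expect about 2%, but that needs testing for this RNA.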